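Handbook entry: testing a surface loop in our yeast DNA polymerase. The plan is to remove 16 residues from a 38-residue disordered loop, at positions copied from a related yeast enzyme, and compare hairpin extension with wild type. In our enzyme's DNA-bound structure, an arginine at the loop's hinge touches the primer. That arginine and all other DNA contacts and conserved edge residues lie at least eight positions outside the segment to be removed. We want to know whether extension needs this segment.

The usual approach is to test the copied deletion alone, which misleads when it removes a primer contact along with the loop. In loop 2 of a fish Pol θ, losing one boundary arginine severely impairs hairpin extension although the body is dispensable. Here the contacts and conserved edges all stay in the protein, so the deletion is already an interior one and there is no suspect residue to restore.

1. Build the deletion as planned and sequence it, to confirm that the endpoints match the design.
2. Purify it alongside wild type, so that differences in handling do not masquerade as a defect.
3. Titrate both proteins on the same hairpin, because one high concentration can conceal a weak enzyme.
4. If activity falls, check folding and make point mutations within the segment. Credit the segment if these also impair a folded enzyme.
5. If activity survives, record the segment as dispensable in this assay, since an endpoint reading could miss modest changes in rate or processivity.

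Go ahead with the single deletion and its wild-type control.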